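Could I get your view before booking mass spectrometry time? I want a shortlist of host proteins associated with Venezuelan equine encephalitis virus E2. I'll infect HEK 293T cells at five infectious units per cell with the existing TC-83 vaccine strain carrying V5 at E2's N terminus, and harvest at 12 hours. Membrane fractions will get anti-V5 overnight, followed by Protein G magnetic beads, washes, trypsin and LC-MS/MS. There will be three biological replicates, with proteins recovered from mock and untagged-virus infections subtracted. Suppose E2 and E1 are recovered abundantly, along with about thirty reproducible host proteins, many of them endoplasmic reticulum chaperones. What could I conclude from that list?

I start with what the antibody will encounter. Five infectious units per cell should infect about 99% of cells if the titre applies to 293T, and at 12 hours glycoprotein synthesis is heavy. Folding and export take tens of minutes or longer, while mature E2 leaves in virions, so a substantial share of the cellular bait should be in the secretory pathway, including its precursor pE2. Endoplasmic reticulum chaperones are therefore expected partners.

Could the tag make the infection unrepresentative? To explain the list, it would have to misfold much of E2 or seriously delay infection. Abundant E2 argues against a major expression defect, and abundant co-recovered E1 suggests that heterodimers form. A modest effect remains possible, and comparing viral protein levels in the tagged and untagged samples would show whether the subtraction is well matched, but I doubt it would overturn a shortlist.

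I also wonder what survives the capture. Overnight incubation is long compared with contacts lasting seconds or minutes, so stable complexes will be favoured and some associations may form after lysis. I assume the membranes are solubilised in mild detergent, as usual, since intact vesicles would bring down bystanders that neither control removes. Wholesale membrane capture would probably give hundreds of proteins, however, whereas about thirty, rich in folding machinery, looks selective. The untagged infection also accounts for chaperones that merely become more abundant during infection and stick to beads.

I would book the time. The list would be a reasonable set of candidate host proteins associated with E2-containing complexes, including pE2 and E1, in TC-83-infected 293T cells at 12 hours, with the chaperones most likely reflecting normal glycoprotein folding. It would not establish direct binding or a requirement for infection, and absence would not exclude a transient partner. I would confirm the leading candidates by reciprocal immunoprecipitation from cells infected with untagged virus.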